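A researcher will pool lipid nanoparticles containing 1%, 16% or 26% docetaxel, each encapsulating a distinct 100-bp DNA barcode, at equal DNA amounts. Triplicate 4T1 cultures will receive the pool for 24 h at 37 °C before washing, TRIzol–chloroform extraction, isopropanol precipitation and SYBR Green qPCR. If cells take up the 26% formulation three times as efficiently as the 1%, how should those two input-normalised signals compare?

Following the barcodes from the pool onwards, all three meet the same cells and pass through the same tube, so a loss changes their ratio only if it favours one. Docetaxel may kill or detach cells over 24 h, taking their DNA into the wash. Each cell will have sampled many particles from the mixture, though, so that should mainly reduce all the signals together.

Could the barcodes themselves behave differently? During uptake they are enclosed in lipid, so the cell has little opportunity to distinguish their sequences. Once released, equal-length DNAs of ordinary composition should degrade and precipitate similarly. Input normalisation largely corrects differences in detection, provided the primers are specific and their efficiencies are accounted for. Erasing the result would take a threefold sequence bias, which nothing here suggests.

The largest loss is probably at phase separation. Acidic TRIzol sends much DNA to the interphase and organic layer, so an aqueous collection may recover only part of a 100-bp barcode. However, TRIzol dissolves the particles, leaving equally sized DNAs that partition independently of their original carriers. Even if only a tenth of each survived, three to one would remain three to one. This matters only if recovery approaches the qPCR background, which you can check by spiking the pool into untreated cell lysate and extracting it alongside.

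You should expect the input-normalised 26% signal to be about three times the 1% signal, equivalent to roughly 1.6 cycles earlier after input correction at near-perfect amplification efficiency.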